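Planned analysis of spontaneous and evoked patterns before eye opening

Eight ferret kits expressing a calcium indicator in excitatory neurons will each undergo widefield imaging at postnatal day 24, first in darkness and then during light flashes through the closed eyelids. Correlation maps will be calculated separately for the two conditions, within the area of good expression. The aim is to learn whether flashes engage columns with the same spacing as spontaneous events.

Directly comparing the two fitted wavelengths could mislead us. If flashes activate the whole field together, the fit can lock onto the border of the analyzed area and still deliver a realistic number. Each condition must therefore first be tested against a featureless reference.

**Estimation.** Broadly filtered maps from a grid of seeds will be fitted with Morlet wavelets, using k = 7, 24 orientations and 0.005 mm increments from 0.5 to 1.2 mm. Best local wavelengths will be averaged by animal and condition.

**Reference.** Each animal's mask will be filled with a correlation of 0.7 and fitted identically. Our pipeline does not subtract the mean, so this plateau is preserved. Evidence on typical reference values is limited, so we will rely only on our own.

**Decision rule.** For each condition, we will report measured and reference wavelengths, a paired test across animals and the confidence interval of the difference. Spacings will be compared only if both conditions differ from the reference and display repeating patches. A failing condition will be recorded as having no established spacing, without implying anything about the other.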